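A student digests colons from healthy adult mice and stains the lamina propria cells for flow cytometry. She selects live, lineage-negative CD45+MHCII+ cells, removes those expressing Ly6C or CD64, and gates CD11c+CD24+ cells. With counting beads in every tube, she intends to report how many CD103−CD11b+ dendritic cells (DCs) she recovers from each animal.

The tissue is colon, and CD64 is her only means of removing mature macrophages.

**1. Why does that matter?**

The colon holds atypical macrophages that carry DC markers but lack CD64, F4/80, CD88 and CX3CR1. They inflate her count. Together with a genuine DC subset, they form a CD14+ group occupying roughly 30% of her gate.

**2. Could she simply exclude CD14+ cells?**

No, because those genuine DCs would go too. She should stain CD14 and CD26 and plot them against each other within her final gate. CD14−CD26+ and CD14+CD26+ cells are DCs, whereas CD14+CD26− cells are macrophages. Staining controls set the boundaries, with CD103+ DCs as the CD14−CD26+ reference and conventional macrophages as the CD14+CD26− reference.

**3. What number should she report?**

For each mouse, she should multiply the parent gate count by the measured fraction in the two CD26+ gates, using matched colon regions. The scheme rests on one laboratory's steady-state work, so she should check that sorted CD26+ cells look dendritic and phagocytose weakly.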